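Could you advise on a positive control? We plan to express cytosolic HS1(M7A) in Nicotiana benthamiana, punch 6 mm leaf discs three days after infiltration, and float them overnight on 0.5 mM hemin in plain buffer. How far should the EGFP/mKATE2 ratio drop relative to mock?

Your control requires a compound in the bath to enter intact cells, and when entry is poor, a responsive target looks inert. Transporter biochemists see this when a supposedly permeant reagent misses an inward-facing cysteine until detergent opens the membrane. Hemin could likewise miss your sensor, and you would blame the construct.

So the ratio may not drop at all. Without surfactant, treated-to-mock values can stay near 1 even in the cytosol, probably because little hemin is absorbed. Results vary between labs, so check by treating parallel discs with the heme precursor 5-aminolevulinic acid (0.5–2 mM, 24 hours, dark). If only that lowers the ratio, suspect delivery. Give another set the synthesis inhibitor gabaculine (125–500 µM, 24 hours), which should raise it. Use this pair as your controls in cytosol, plastids or mitochondria, avoiding the barely responsive nucleus.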